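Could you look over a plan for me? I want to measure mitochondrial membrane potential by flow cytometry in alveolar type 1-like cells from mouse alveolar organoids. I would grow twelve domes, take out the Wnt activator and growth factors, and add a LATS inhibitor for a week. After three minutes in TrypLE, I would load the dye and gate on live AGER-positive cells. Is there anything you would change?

Try leaving the factors in when you add the inhibitor. Adult human organoids then turn on AGER and keep growing, although the culture is mixed and the harvested cells are mainly transitional. Your recipe makes them small and vacuolated. Will mouse cells respond alike? My guess is yes, so stain a spare dome for AGER first. Will three minutes release them? I doubt it, in either medium, so watch the digestion for up to 30 minutes. Count live AGER-positive cells, and book the cytometer once you have enough.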